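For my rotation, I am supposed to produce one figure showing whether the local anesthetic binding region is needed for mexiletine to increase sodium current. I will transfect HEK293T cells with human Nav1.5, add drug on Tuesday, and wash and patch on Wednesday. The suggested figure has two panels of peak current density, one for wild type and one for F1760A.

I need a Y1767A panel. After a day of mexiletine and washout, F1760A still gains current, but Y1767A does not. The classic acute-block mutant alone would tempt me to dismiss the region.

I will split each construct's transfection between drug and vehicle, confirm that wild type responds, and test the construct-by-treatment interaction with cells nested within transfections. A lost response cannot prove binding, since the mutation might alter folding, trafficking or gating. If Y1767A responds less than wild type, my caption will say that this residue matters.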